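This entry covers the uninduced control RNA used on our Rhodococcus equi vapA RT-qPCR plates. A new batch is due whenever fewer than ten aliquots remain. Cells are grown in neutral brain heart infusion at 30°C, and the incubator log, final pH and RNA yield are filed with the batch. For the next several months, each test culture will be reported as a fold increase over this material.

A batch grown in whichever disposable tubes are handy could understate every later increase by tens of times, because plastic can activate vapA at 30°C.

1. Grow starters and cultures in glass, since correct temperature and pH cannot ensure low expression.
2. Include matched 37°C glass cultures to confirm a roughly hundredfold difference.
3. If plastic is unavoidable, compare several tubes per lot with glass at 30°C, matching fill and shaking, because lots behave differently.
4. Accept only lots that agree within replicate variation, and record their numbers so batches remain traceable.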